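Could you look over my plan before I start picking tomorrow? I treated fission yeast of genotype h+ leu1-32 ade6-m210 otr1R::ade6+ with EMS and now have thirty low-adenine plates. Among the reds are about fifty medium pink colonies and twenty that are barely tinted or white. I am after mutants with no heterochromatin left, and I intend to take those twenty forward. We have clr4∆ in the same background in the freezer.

The usual approach is to take the palest colonies, and its weakness is that complete heterochromatin loss is not always the palest phenotype. In ade6-DN/N strains, clr4∆ stays clearly pink, while near-whites can be chaperone or transcription mutants. Your genotype lists ade6-m210, however, where clr4∆ is faint pink to nearly white. Go ahead with your twenty.

1. Restreak them on low adenine beside the parent and your clr4∆ stock for four days at 30 °C. Reports on color differ among groups, so make sure that your control really is that pale.
2. Keep the isolates that resemble it. There is little point in separating barely tinted from white, because this allele resolves mutant classes poorly.
3. Measure reporter and tlh transcripts by RT-qPCR. The first excludes colonies that merely fail to make pigment, and the second should rise strongly with general heterochromatin loss.
4. Finish with H3K9me2 ChIP at dg and tlh, normalized to act1. The mutants you want will fall to background at both.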